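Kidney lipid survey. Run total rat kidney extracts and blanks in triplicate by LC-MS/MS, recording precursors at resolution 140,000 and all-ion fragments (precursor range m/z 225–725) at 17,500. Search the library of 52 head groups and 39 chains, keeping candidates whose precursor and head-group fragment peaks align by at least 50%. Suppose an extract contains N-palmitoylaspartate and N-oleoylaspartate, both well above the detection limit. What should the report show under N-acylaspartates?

Picture either molecule waiting in your extract. It has a fatty chain joined to aspartate by a sturdy amide bond, and the hydrolases that could cut it have been removed or denatured. Its carboxyl groups could esterify in acidic methanol, and the oleoyl double bond could oxidize. However, most of the compound would have to disappear to erase a signal well above the detection limit, which is unlikely over hours in a cooled autosampler.

On a typical reversed-phase column, it holds on by its chain until the gradient releases it, then picks up a proton in a positive-ion source. Both compounds fall comfortably inside your precursor window. Molecules arriving during a survey scan are measured intact, while those arriving moments later are fragmented, with amide cleavage releasing protonated aspartate. Precursor and fragment therefore rise and fall together. The two compounds share that fragment and may elute close together, but each still contributes it at its own retention time, so overlap is unlikely to defeat a 50% alignment threshold.

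Could the molecule be given the wrong name? An N-acylglutamate with a chain one carbon shorter has exactly the same formula, which no resolving power can separate. Its head-group ion is at m/z 148.060, however, easily distinguished from aspartate's at 134.045. A spurious extra assignment would need a coeluting glutamate fragment, and would not remove the correct one.

Assuming the library includes aspartate and these two common chains, the report should list both N-palmitoylaspartate (16:0) and N-oleoylaspartate (18:1), in the extract replicates and absent from the blanks. In positive mode, expect precursors at about m/z 372.274 and 398.290, respectively, each aligned with m/z 134.045. The 18:1 entry will not itself specify double-bond position or geometry.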